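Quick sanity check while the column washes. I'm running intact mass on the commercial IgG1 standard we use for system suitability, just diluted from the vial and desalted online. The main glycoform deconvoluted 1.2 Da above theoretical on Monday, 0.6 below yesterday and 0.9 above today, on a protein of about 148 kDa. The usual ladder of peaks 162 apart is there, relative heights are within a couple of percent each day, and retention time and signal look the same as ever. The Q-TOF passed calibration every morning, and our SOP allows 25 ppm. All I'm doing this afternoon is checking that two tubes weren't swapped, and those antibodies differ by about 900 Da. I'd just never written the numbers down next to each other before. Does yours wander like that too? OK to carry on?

Yes, carry on. That much wander is normal for an intact IgG on a Q-TOF. Your errors are about +8, -4 and +6 ppm, comfortably inside a limit that works out to 3.7 Da at 148 kDa. Small differences in adducts, peak shape and deconvolution easily move the centroid by a dalton, and your values fall on both sides of theoretical with steady glycoform ratios, retention and signal.

The 900 Da difference you're looking for is 500 times your whole spread, so a swap will be obvious. Just compare the same glycoform in each antibody.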